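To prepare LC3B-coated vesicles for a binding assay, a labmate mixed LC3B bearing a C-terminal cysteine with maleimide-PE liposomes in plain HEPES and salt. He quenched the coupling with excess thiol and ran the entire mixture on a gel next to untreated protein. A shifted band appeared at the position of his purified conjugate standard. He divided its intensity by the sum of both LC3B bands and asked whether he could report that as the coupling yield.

Gel mobility alone may not distinguish lipid-linked LC3B from the soluble AMPylated form that ATG7 generates with ATP. That is why enzymatic reactions call for separate pellet and supernatant lanes and a control lacking ATG3.

His coupling, however, uses maleimide chemistry in simple buffer, where nothing can AMPylate the protein. Spinning out the vesicles would correct no such error, and his calculation is appropriate. Provided the bands are unsaturated and background-corrected, he can multiply his ratio by 100 and report it as the percentage coupled.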